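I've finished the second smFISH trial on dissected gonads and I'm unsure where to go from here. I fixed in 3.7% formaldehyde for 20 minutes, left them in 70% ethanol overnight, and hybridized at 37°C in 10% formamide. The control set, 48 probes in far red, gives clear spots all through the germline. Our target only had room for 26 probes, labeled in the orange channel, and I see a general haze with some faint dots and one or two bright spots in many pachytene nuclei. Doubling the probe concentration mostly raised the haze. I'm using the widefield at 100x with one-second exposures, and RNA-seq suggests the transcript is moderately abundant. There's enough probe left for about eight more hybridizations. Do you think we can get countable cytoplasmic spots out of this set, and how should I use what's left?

Yes, I think you have a reasonable chance, as 26 probes is often enough. The bright nuclear spots are probably transcription sites, which suggests the set binds its target, and the faint dots may be single mRNAs. Since more probe mostly added haze, I'd work on background.

Before using any more, image a no-probe gonad in orange with identical settings. Similar haze means autofluorescence, while a much darker sample points to free or nonspecifically bound probe. Also try two to three second exposures on your existing slides if they are still good, taking 0.25 to 0.3 µm steps through the side nearest the coverslip. Check that the filter suits the dye, and image orange before DAPI.

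If the haze comes from the probe, as I suspect, use three hybridizations to compare half your original concentration, a quarter, and half with 15% formamide in both hybridization and washes. Give all three two 30-minute washes at 37°C, use fresh deionized formamide and antifade, and include the far-red set to confirm each preparation worked. Keep fixation unchanged, since the control is good. Judge by spot intensity above local background. If higher formamide weakens the dots, stay at 10%.

Use two more for the best condition on normal gonads alongside RNAi or a deletion that removes the transcript. Cytoplasmic dots should largely disappear, although nuclear sites may survive RNAi. Countable spots should have fairly uniform intensity, appear in adjacent planes and give counts that change little over a range of thresholds. That leaves three hybridizations for data, and you can stretch them by pooling more gonads per tube or reducing the volume.

If autofluorescence dominates or the spots remain marginal after deconvolution, reorder the same set in far red and move the strong control to orange. If that is still too dim, use an amplified method such as HCR, checking first that the transcript has room for enough probe pairs.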